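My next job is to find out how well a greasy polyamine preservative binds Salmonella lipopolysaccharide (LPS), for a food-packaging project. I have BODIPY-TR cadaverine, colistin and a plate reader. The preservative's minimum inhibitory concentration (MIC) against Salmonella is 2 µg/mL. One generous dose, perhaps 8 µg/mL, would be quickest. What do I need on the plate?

I need a curve, since one high dose might read misleadingly low. Some singly charged amphiphiles make this probe's signal rise until about their MIC and then sink, even below their critical micelle concentration. Polycations may or may not do likewise, so I'll check mine.

I'll cover 0.25 to 8 µg/mL with and without LPS. A rise or plateau with a flat control clears the range. A downturn only with LPS means staying below the peak, while a downturn in both means dosing lower or changing assays. Should that prove impractical, I'll start with 0.25, 0.5, 1 and 2 µg/mL and judge binding from the ascending points.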